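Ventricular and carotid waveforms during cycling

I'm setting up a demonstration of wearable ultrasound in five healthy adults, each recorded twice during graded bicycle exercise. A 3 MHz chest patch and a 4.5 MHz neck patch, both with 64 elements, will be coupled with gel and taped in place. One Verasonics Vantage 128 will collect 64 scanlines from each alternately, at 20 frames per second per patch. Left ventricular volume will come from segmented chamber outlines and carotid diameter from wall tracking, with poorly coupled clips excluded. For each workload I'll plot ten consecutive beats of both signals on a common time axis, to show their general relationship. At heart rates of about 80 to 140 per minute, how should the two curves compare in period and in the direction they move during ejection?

The two curves should have the same period and move in broadly opposite directions during ejection: left ventricular volume falls while carotid diameter rises. Both repeat once per heartbeat, so their period shortens from about 0.75 seconds at 80 per minute to about 0.43 seconds at 140. Ten beats will span roughly 7.5 and 4.3 seconds, respectively.

As the ventricle empties into the aorta, arterial pressure rises and distends the carotid. The diameter upstroke follows the start of ejection by a few tens of milliseconds, the time the pressure wave needs to reach the neck. Diameter usually peaks before ventricular volume reaches its minimum, so the curves will not be exact mirror images. During diastole, the ventricle refills while the carotid recoils towards its smallest diameter.

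Reading the patches alternately does mean that the samples are not strictly simultaneous. At 20 frames per second per patch, though, each is sampled every 50 milliseconds, and the offset between them is about 25 milliseconds. That is roughly 3% of a cycle at 80 per minute and 6% at 140, and it is small beside an ejection lasting roughly 200 to 300 milliseconds. Because one system runs both patches, the offset stays fixed and does not accumulate over ten beats. It would matter for measuring pulse transit time, but it cannot change the period or reverse the relationship you want to show.

You will have about 15 samples per beat at the lower rate and 8 or 9 at the higher, which is enough to display the main rise and fall. Plot them on the common axis as planned, and expect each drop in ventricular volume to be paired with a carotid expansion, with the pairs crowding closer together as workload increases.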